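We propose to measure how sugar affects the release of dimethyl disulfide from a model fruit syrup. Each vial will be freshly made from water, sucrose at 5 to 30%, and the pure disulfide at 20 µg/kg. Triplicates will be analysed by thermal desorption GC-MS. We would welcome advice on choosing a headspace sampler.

Review: Trace sulfur work raises the question of whether handling could create the form being measured. Restoring copper and zinc to the enzyme SOD1, for instance, can also oxidise its cysteines unnoticed. In fruit, steel-cored probes, even carbon-containing ones, can miss methanethiol and may inflate polysulfides, possibly by oxidising it. Findings differ among laboratories, so anyone measuring that thiol should check with a thiol-only spike, and try a thin film with one glass-jacketed PDMS bar, sharing static headspace for 150 minutes at 40 °C and desorbed together.

That conversion needs a thiol to start from, however, and your three ingredients supply none. An ordinary steel-cored PDMS probe is adequate and often more repeatable. Expose it for 120 minutes, at the same depth and temperature for every sugar concentration.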